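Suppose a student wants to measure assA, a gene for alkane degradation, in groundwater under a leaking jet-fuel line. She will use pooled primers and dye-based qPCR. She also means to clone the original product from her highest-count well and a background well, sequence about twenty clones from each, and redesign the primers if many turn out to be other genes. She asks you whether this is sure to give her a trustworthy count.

Tell her that the check is the right one, but the repair is only something to try.

Why check at all? A gel can't separate similar lengths, and a bulk Sanger read hides rare sequences. An assA assay can pass both while most clusters from its reamplified product remain unconfirmed. Yet a few big target clusters could hold most of the molecules. Cloning without further PCR lets her sample what the dye actually measured.

She should search each clone against a general database, as DNA and as protein, read the annotations, and tally target, unrelated and unmatched. If target dominates and there are no extra bands, large inflation from off-target product is unlikely, and she keeps her numbers.

If many clones are unrelated, her numbers are probably too high. Non-specific priming is the likely source, so new primers are worth trying. They could still misprime, or lose real variants, so she must test specificity and coverage again. Until she has a mostly target product, she leaves out the word "conservative" and reports apparent copies that may be inflated.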